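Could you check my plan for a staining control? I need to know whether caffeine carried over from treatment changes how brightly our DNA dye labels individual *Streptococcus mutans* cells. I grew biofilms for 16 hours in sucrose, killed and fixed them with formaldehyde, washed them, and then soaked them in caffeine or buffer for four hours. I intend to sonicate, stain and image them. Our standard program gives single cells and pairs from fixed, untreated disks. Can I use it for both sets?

Caffeine toughens these biofilms through a response of living cells, which apparently make a lectin that binds them to the matrix. When live biofilms are treated, sonication therefore has to be calibrated on the most resistant group. Yours were killed before they met caffeine, so they could not mount that response.

Go ahead with your standard program on both sets. Stain them together, image them with identical exposure settings, and subtract the background. Then compare brightness per cell between caffeine and buffer, treating each disk as one replicate.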